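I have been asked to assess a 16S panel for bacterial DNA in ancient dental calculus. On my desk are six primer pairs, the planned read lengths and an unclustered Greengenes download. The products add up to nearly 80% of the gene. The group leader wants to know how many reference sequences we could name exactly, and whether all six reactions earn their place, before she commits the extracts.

Above all, I must count how many entries remain alone when the whole database is reduced to the bases we will read. Coverage cannot tell me that, since any close relative differing only in the gaps spoils an exact identification. I should expect about 40% to be unique, compared with about 20% using V4. The basis for that expectation is narrow, just one panel and one database, so our own count takes priority.

I will begin by expanding entries with up to three ambiguous bases, discarding those with more, and collapsing duplicates. I will record these choices, because keeping duplicates lowers uniqueness and clustering should raise it.

Then I will run in silico PCR on everything, allowing two mismatches per primer. I will remove the primers and any bases beyond the reach of our reads. Each entry gets a six-part signature, with a special marker wherever amplification fails. After grouping identical signatures, I will calculate p as the number of entries that amplify and have a signature to themselves, divided by all entries. Repeating this as I add each region will show what each reaction buys.

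If she wants K unique entries for a random test set, I will draw the smallest N satisfying Np − 2.33√(Np(1−p)) ≥ K, which gives 99% assurance, and check their uniqueness against the complete database.

For the practical check, I will sequence a mock community, sort reads into regions by primer, and fit one abundance vector across the regions by maximum likelihood. I will report precision, recall and each organism's ambiguity, exp(−Σ q ln q), where q is the normalised frequency of each candidate sequence. Ambiguity may fall enormously while many candidates remain, so I will present that gain separately from p and list unresolved sequences as groups.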